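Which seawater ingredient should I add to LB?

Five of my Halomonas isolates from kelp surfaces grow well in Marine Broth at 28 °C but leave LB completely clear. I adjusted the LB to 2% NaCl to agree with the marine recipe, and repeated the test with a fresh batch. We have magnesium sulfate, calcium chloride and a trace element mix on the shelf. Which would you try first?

Raise the NaCl to 8% before adding any of them. Use 80 g total NaCl, 10 g tryptone and 5 g yeast extract per litre, counting salt already in your powder.

Halomonas often needs more NaCl in LB than in Marine Broth, so your clear cultures do not establish that an ingredient is missing. Expect extra NaCl to fix roughly three in four failures like these. The reason is unknown, although leaving out the other marine salts does lower total salinity.

Inoculate from frozen stock at 28 °C, with 2% LB as the fallback and Marine Broth to check viability. Give them 14 days, and passage anything that grows into the same medium to confirm it. If both levels work, run replicate curves from OD600 0.05 with separate blanks, and choose on growth rate and maximum density. Write the salt level beside the medium name.

Keep any isolate that fails both in Marine Broth. Your supplements are then worth trying individually, but call one required only if adding it restores growth.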